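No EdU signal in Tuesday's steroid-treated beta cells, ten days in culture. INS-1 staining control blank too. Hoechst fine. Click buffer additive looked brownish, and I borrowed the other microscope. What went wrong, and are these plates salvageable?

The click reaction most likely failed because the additive (ascorbate) had oxidized, as the brown color suggests. The blank INS-1 control points to detection, and the plates are probably salvageable because incorporated EdU is still there.

First image a known positive sample on the borrowed microscope, since Hoechst doesn't test the EdU channel. Alexa 647, for example, needs a Cy5 filter set and the camera.

Then wash an INS-1 well with 3% BSA in PBS and restain for 30 minutes in the dark, using fresh, colorless additive added last and the cocktail within 15 minutes. If it lights up, restain everything. If not, replace the dye azide and copper, and confirm EdU was actually added.

Meanwhile, keep the fixed plates dark at 4 °C in azide-free PBS.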